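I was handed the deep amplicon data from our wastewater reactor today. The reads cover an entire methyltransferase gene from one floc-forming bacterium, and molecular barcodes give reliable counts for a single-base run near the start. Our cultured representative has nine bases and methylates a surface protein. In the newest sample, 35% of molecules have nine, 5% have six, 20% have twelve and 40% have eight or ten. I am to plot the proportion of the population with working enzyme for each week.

My first thought is to add up everything in frame, which gives 60%. But this run is translated. Six bases remove an amino acid and twelve add one, and I have evidence of activity for neither protein. A change that small can leave a transferase with no detectable product. If twelve is inactive and spreading, my plot could show activity rising while it actually falls.

I therefore need one field for frame and another for function. For each length n, I will take n − 9. A result of zero gets ON, provided the gene otherwise matches our culture. Results not divisible by three get OFF, since a shift this early will not spare the protein. Nonzero multiples of three stay unresolved and outside the ON total. If the plotting table accepts only two states, those entries will be missing.

Each week then gets a band from A/N to (A + U)/N, with A the ON molecules, U the unresolved molecules and N all molecules counted. The newest sample spans 35% to 60%. More sequencing will not close that gap.

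Closing it takes cultures. I will ask for several independent isolates at each uncertain length, starting with twelve because it accounts for most of the band. We can look for methylation by mass spectrometry, which avoids the masking of antibody targets by sugars on intact cells. The nine-base culture and a frameshifted isolate will serve as controls. I will have the run resequenced from the harvested material, and confirm that the surface protein is there before accepting any negative.

Consistent methylation makes a length ON, and consistent absence makes it OFF. Mixed results would send me to the other pathway genes. I should also note that this kind of failure is known from one enzyme, for reasons not established, so ours may tolerate both changes.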